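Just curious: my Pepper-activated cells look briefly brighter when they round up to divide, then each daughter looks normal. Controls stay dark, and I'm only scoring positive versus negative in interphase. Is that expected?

Yes, that's expected. When a flat cell rounds up, the same fluorescent material is packed into a smaller, taller footprint, so each pixel collects more light, especially on a widefield microscope. A cell entering mitosis is also at its largest, and its contents are then shared between two daughters that flatten out again.

With dark controls and daughters that return to normal, there's nothing to fix, and it won't affect positive versus negative calls in interphase. Just keep skipping the rounded cells, let new daughters spread before you score them, and carry on.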